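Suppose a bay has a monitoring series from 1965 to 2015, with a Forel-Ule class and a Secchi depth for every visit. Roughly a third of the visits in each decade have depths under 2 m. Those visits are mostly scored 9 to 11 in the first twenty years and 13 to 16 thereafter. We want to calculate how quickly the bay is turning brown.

Twenty years of turbid readings crowd against class 11, the join between two sets of standards. Consider how a reading arises. An observer picks the closest available colour, from Forel's 1-11 and, if it is in use, Ule's 12-21.

A high reading therefore requires both yellowish or brown water and use of the upper set. Its absence could mean that either condition failed. Both failures yield valid numbers, and either could produce an upward slope when it ends. The slope alone thus cannot establish browning.

Clear seawater should score low whichever sets are used, so the informative samples are turbid ones. After removing off-scale values, calculate for each year:

p = turbid samples at class 12 or above / all turbid samples,

taking turbid as a Secchi depth of 2 m or less. Years with a large denominator and p near zero form the suspect period, which ends when high classes appear consistently.

Since p cannot identify the cause or size any bias, seek equipment records. Without decisive ones, report this bay's rate as unresolved, giving fits with and without that period.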